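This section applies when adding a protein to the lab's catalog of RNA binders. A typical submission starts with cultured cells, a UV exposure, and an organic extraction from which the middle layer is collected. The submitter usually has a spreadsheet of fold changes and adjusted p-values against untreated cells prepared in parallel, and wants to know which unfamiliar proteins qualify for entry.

Require a pooled extraction and an RNase-dependent shift for every entry.

1. Mix equal quantities of differently isotope-labeled irradiated and untreated cells before extracting. UV also raises the amount of unattached protein reaching the interphase, so parallel preparations exaggerate binding, however reproducibly. Sharing a tube equalizes this background.
2. Shortlist abundant proteins with at least threefold enrichment in that mixture, meaning that half or more is bound.
3. Blot equal undigested and RNase-digested portions. Accept proteins whose normal band intensifies, since removing RNA restores mobility. Keep the remainder as unresolved candidates.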